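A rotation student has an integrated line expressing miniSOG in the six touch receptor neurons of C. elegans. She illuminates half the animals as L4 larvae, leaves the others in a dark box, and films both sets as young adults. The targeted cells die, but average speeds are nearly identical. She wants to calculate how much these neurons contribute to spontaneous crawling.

Let B be normal speed, and let T, L, and A be changes from transgene, light, and ablation. Dark carriers crawl at B + T and illuminated carriers at B + T + L + A. Subtraction leaves L + A, concealing T. If expression has already disabled the neurons, A approaches zero however much they matter.

She therefore needs B, from matched dark noncarriers, using undisturbed hermaphrodites on food throughout. Then T = dark carrier speed − B. If T is negative, her null cannot establish dispensability. Dark impairment is inconsistently reported, so measure T in each strain.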